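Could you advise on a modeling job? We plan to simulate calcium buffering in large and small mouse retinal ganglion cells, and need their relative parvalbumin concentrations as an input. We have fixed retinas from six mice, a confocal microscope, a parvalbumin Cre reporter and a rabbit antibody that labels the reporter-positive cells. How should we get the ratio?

You need a ratio between unlike cells, and any difference in how well they are detected will multiply straight into it. Large ganglion cells can look weak with a rabbit parvalbumin antibody and strong with a chicken one, although both identify the right cells. The cause is unknown, as is which to believe. If yours under-reports them, your model will give them too little buffer.

So don't turn brightness into concentration without an independent antibody. Co-stain with one from another host, preferably against a different epitope, with titration, single-antibody controls and a fluorophore swap. Use the reporter only for outlines, since a separate promoter sets its brightness. Calculate each mouse's ratio separately with each antibody. Close agreement would support the ordering, though it wouldn't prove linearity. If they disagree, or the model needs an exact ratio, use mass spectrometry of sorted cells rather than averaging the stains.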